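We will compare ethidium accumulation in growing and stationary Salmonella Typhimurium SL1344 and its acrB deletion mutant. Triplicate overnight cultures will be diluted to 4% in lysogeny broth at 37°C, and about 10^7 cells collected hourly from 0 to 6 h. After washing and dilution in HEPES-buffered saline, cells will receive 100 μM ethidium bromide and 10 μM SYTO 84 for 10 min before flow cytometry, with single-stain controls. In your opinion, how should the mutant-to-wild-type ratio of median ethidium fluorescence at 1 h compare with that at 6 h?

The ratio should be clearly higher at 1 h, probably severalfold as a rough estimate, and should fall towards one by 6 h.

At 1 h the cells are entering rapid growth and their envelope admits ethidium relatively readily. The wild type expels much of it through AcrAB-TolC, whereas the mutant accumulates it. By 6 h, a 4% inoculum in lysogeny broth should be entering or in stationary phase, when envelope remodelling reduces permeability. With little dye entering in ten minutes, losing the pump matters much less, so the mutant's signal should fall towards the low wild-type level.

Stationary cells are also smaller and contain less nucleic acid for ethidium to bind, which could dim them regardless of uptake. To distort the ratio, however, this would have to differ substantially between the strains. They grow at similar rates in this medium and are sampled together, so the effect largely cancels. The design suits the comparison, and hourly sampling should show when the gap closes.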